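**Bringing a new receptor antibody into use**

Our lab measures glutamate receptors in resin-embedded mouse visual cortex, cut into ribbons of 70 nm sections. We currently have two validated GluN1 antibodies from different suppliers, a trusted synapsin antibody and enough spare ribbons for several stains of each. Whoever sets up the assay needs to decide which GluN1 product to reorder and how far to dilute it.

1. **Stain each candidate at 1:30, 1:150, 1:750 and 1:3000.** Co-label at least three consecutive sections with synapsin and align the images. One reference is usually enough to locate synapses for screening.
2. **Normalize every channel separately.** Calculate p = Φ((intensity − mean)/SD) from that image's statistics, where Φ is the standard normal cumulative distribution. This puts bright and dim stains on one probability scale.
3. **Filter by size.** Multiply probabilities across 0.2 × 0.2 µm and demand signal in two successive sections to reject specks. Single-section detection blurs rankings, so save it for sparse targets or poor alignment.
4. **Combine the channels.** Use a 0.6 µm window because GluN1 lies opposite synapsin. Colocalized markers take 0.2 µm. Threshold at 0.9 initially, inspect a small region, and then keep one cutoff so that stains remain comparable.
5. **Record two numbers.** Density is detected synapses divided by volume. Synaptic fraction is detected synapses divided by GluN1 puncta.
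6. **Set the dilution by density.** This step matters most. Stay where density is preserved, unless a loss buys a substantial gain in fraction. Over a hundredfold dilution, expect to keep only about a half to an eighth of detections while the fraction barely shifts. Synaptic and nonsynaptic puncta fade together, so picking the highest fraction can cost most of your synapses.
7. **Choose the product by fraction.** It depends much more on the antibody than on the dilution. Let density settle a tie.
8. **Check plausibility.** Densities far above 1 excitatory synapse per µm³, or 0.15 for inhibitory targets, suggest nonspecific binding. Highly variable punctum volumes suggest clumping, and fractions above one indicate split puncta. The fraction also reflects real extrasynaptic receptor and cannot rule out cross-reactivity.
9. **Inspect both curves, ignoring small humps.** Evidence for flatness is thin, and it may fail with poor antibodies, fixed intensity thresholds or greater dilution.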